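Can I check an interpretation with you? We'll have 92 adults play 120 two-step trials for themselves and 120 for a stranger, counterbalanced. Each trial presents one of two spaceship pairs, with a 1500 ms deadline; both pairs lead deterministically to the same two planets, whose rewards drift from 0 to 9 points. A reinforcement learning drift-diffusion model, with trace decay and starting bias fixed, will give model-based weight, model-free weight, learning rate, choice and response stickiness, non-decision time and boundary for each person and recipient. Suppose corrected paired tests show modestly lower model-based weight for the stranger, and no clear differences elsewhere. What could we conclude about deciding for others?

I'll follow a reward from the planet to the fitted weight. It first updates that planet's value. If the next trial shows the same ships, either planning or repeating a rewarded choice could use it. If the other pair appears, it carries over only through knowledge of which ship reaches that planet. That transfer is what identifies the model-based weight.

The value then has to become a response within 1500 ms, so I wonder what gets left behind. Slow, carefully planned choices could be lost as timeouts. To create the effect, though, appreciably more would have to disappear for the stranger. With the same deadline and no clear change in boundary or non-decision time, that seems unlikely, and the missed-trial counts will show it.

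Finally, choices and times become seven parameters. Could the signal leak into the wrong one? With 120 trials, individual estimates will be noisy. But learning rate governs how quickly old rewards fade, stickiness produces repetition regardless of reward, and response times constrain boundary and non-decision time. None readily mimics transfer between pairs, and fixing trace decay and starting bias removes further freedom. Trade-offs would need to push consistently in one direction across 92 paired comparisons, whereas identical tasks and fitting should mostly give scatter. A consistent trade-off would also tend to shift a partner parameter. I'd include parameter recovery at this trial count, but I wouldn't expect it to overturn the finding.

I would conclude that people use the task's structure modestly less to guide their choices when earning for a stranger than for themselves, meaning reduced model-based control in this time-limited task. Less willingness to invest effort is a plausible explanation, although it hasn't been measured. I wouldn't claim that model-free control increases, or that the other processes are identical merely because their differences weren't clear.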